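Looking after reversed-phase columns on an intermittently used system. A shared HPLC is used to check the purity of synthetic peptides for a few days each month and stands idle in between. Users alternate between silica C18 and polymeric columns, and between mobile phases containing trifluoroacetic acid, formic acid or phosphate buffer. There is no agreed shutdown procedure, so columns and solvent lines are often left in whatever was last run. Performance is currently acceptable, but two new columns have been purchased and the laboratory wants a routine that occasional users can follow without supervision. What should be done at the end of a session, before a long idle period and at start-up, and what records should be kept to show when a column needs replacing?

Adopt one rule: nothing is left in acid or buffer. After each session, flush with 10 to 20 column volumes of additive-free 10% acetonitrile, then ten of 80 to 90%, and finish in about 65%. One volume is roughly 1.5 mL for a 150 × 4.6 mm column. The first step matters most, because phosphate precipitates in strong organic solvent. This suits silica C18 and most polymeric columns, but label each with its manufacturer's solvent and pressure limits.

Before a long idle period, remove and cap the column and fit a union. Rinse buffer lines with water, leave all channels in at least 20% methanol or isopropanol, and discard aqueous mobile phases.

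At start-up, purge with fresh solvents, raise the flow gradually, and pass 10% acetonitrile through the column before any buffer. Equilibrate for 10 to 20 volumes, then run a blank and a standard peptide mixture. Ideally, reserve one column for formic acid, since TFA lingers.

Log the user, mobile phase, injection count and storage solvent for each column, plus pressure, retention, peak width, tailing and resolution under one fixed test method. Benchmark both new columns now. Reasonable replacement triggers are pressure or width up 20 to 30%, tailing above 2, or critical resolution below 1.5, persisting after cleaning and a guard change.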